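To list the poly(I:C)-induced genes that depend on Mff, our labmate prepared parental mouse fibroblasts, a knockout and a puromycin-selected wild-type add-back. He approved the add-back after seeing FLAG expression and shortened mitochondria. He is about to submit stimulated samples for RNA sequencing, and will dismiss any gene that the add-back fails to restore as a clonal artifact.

His filter could discard genuine targets, including IFN-β. In selected lines, wild-type Mff can accumulate inhibitory phosphorylation at its AMPK site, so it divides mitochondria yet fails to support MAVS. This is not widely tested, so before sequencing he should blot for phosphorylated and total Mff and compare the ratio with parental cells. If it is elevated, he should substitute transient wild-type Mff or stable S146A, which cannot be phosphorylated there, with matched vector and unstimulated controls. He should submit samples only after qPCR confirms IFN-β rescue at about eight hours.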